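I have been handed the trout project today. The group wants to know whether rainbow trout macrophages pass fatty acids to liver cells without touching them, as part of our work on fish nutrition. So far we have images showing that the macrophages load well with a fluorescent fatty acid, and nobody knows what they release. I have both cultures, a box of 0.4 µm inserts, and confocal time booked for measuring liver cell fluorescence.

If I use only inserts, I cannot interpret dark recipients, since large vesicles or droplets might be stuck above the membrane. I will also collect 24-hour medium from labeled, washed macrophages, remove cells at 300 × g for five minutes, and apply it fresh and unfiltered, floating lipid included. Uptake above a final-wash control would mean that contact is unnecessary, whatever the inserts show. If the routes disagree, I will suspect large carriers. That idea is not well established, so I would compare a 0.4 µm filtered portion and image the particles.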